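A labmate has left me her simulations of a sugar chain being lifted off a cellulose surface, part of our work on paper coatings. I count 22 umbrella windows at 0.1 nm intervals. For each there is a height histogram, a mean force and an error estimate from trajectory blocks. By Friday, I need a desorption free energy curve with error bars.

A rushed curve could show a row of bumps that look like sugar units letting go but are fitting artifacts. That can happen if I learn a Gaussian process kernel while holding its noise at her block errors. Those cover sampling alone, so the length scale shrinks to follow kernel mismatch and numerical error. The essential thing is to learn the noise too.

First, I'll turn the histograms into free energies, remove the restraint bias, and stack them with the force-derived gradients in y. The kernel w²exp[−(x−x′)²/(2ℓ²)] and its derivatives give their covariance K.

Next comes C = K + blockdiag(σf²I, σd²I), plus tiny jitter. All energies share the unknown σf, and all gradients share the unknown σd. I'll give the logarithms of ℓ, w, σf and σd broad normal priors scaled to the spacing and observed energies and forces, leaving room for noise well above her estimates.

Each histogram has an arbitrary offset, which I remove through P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. Here H flags each energy's window and is zero for gradients.

My target is ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus the log priors. I'll run the No-U-Turn sampler with four dispersed chains, 500 warmup steps and 1,000 draws, insisting on R̂ under 1.01 and effective sample sizes over 200. That should take minutes.

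Then I'll average the predicted curves. Total covariance is the average conditional covariance plus the covariance of the conditional means.

Before sending anything, I'll look for multiple modes or an ℓ far under 0.1 nm. Noise larger than her errors is expected. Dropping windows and shortening runs should widen the band, and a weighted histogram curve should agree where sampling is good. These checks matter because evidence for the recipe is thin. I'll also warn that the band may remain too tight, and that a zero prior mean pulls barriers down where windows are sparse.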